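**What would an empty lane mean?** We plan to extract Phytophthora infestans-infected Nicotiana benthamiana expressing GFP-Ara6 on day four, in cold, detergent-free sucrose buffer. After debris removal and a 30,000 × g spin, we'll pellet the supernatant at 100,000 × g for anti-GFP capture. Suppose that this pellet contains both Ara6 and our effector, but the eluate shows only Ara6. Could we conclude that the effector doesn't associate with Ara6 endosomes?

**Best answer:** Many readers will wonder whether you'd have dissolved the membranes, but your buffer has no detergent to do that.

My concern is that you would describe all the endosomes from those that survive one selection. Whenever the property governing recovery varies along with the property being measured, the survivors give a distorted picture. An antibody column does this to sugar-coated antigens: it retains a subset that looks properly folded yet binds other antibodies differently, probably because its sugars differ.

Your selection is the 30,000 × g spin, which removes larger compartments. Recovering Ara6 afterwards shows that the beads work, but says nothing about whether the loaded endosomes ever reached them. The effector in your input could belong to other vesicles, even the pathogen's own. You could therefore reject a real association.

In this system, effectors co-purify mainly from the 30,000 × g pellet and weakly at best from the faster one, even when both crude pellets contain bait and effector. Make the slower pellet your primary sample, resuspending it without detergent before capture. The evidence is qualitative and covers few effectors, so capture the faster pellet alongside it. Compare eluates from equal tissue, both for total effector and for effector divided by captured Ara6.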